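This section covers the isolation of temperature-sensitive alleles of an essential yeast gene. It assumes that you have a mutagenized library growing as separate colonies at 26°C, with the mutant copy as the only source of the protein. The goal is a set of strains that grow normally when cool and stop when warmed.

1. Replicate every primary plate to 26, 35, and 37°C, because retesting cannot recover discarded colonies.
2. After two days, keep colonies that grow at 26°C but fail at either warm temperature. Lipid-pocket mutants can fail at 35°C yet grow at 37°C, perhaps because heat raises PI(4,5)P2.
3. Confirm beside wild type at 26, 30, 35, and 37°C in checked incubators. Repeat any reversal, since few examples are known.
4. Report only the temperatures tested, because growth at both extremes does not establish growth between them.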